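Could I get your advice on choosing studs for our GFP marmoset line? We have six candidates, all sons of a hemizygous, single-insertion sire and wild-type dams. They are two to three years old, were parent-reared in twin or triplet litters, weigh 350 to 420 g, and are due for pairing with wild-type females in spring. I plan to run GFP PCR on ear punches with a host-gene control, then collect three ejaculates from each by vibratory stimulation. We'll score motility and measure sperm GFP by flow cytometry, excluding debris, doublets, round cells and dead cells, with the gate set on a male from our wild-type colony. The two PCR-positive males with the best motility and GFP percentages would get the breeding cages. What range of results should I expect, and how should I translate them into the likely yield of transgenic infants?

You should expect about three of the six to be true carriers, with roughly an 11% chance of having fewer than two. An ordinary hemizygous carrier should transmit to half his offspring, but his sperm fluorescence could lie almost anywhere. Developing spermatids share products through cytoplasmic bridges, so nearly all may contain GFP although only half carry the gene. They later discard most of their cytoplasm, so a good carrier could also look almost negative. Your exclusions and wild-type gate deal with contaminating cells and autofluorescence, but cannot make fluorescence report genotype.

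The litters create another risk. Marmoset littermates share placental circulation and exchange blood-forming cells for life. A wild-type male with a transgenic twin could therefore give a positive ear PCR from the twin's leukocytes in the punch, and your host-gene control would not reveal it. Whether germ cells are also exchanged to a meaningful degree is much less certain. If sperm are dim in all six, you could end up choosing a highly motile, PCR-positive male who transmits nothing.

Founder mosaicism and segregation of multiple insertions are not concerns in sons inheriting a single insertion. Their ages, weights and rearing are suitable, and three ejaculates should give a fair view of motility.

I would replace GFP percentage as your selection criterion with digital PCR on swim-up sperm from the ejaculates you already plan to collect, using a reducing lysis to release sperm DNA. Measure GFP against a single-copy autosomal gene. Expect a ratio near 0.5 for a true carrier and near zero for a male with only transgenic blood cells, while a repeatable intermediate value would suggest a mixed germline. Choose the two most motile males near 0.5. Assuming equal embryo survival, budget for half their infants inheriting GFP, with at least one carrier in about 75% of twin litters and 88% of triplet litters.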